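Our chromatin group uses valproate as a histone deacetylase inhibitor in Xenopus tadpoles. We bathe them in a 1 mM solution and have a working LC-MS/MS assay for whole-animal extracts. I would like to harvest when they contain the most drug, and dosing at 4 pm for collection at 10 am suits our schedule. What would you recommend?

Find the peak before fixing the harvest. The longest soak need not give the most drug, because uptake and clearance can change while the bath stays constant. In week-old zebrafish, expect valproate to reach only a few percent of a millimolar bath at one hour, then lose about two-thirds overnight.

That pattern is not consistent across laboratories, and tadpoles may differ, so check yours. Assay briefly rinsed pools at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, calibrating down to 1 µM in tissue. Choose the time that is highest across three runs.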